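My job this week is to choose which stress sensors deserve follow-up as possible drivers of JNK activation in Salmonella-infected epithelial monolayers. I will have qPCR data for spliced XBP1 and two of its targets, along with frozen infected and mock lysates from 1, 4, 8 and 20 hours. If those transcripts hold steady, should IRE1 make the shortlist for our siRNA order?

Splicing reports only one of IRE1's outputs. In this kind of infection, the sensor can be phosphorylated and signal to JNK while XBP1 splicing and its targets never move. Going by qPCR, I could discard the very driver I am looking for.

Not every lab gets that result, so I need to test our own lysates. I'll blot phosphorylated and total IRE1, beginning with the 1-hour pair because the signal can fade later, and record the ratio apart from splicing. If it exceeds mock, I'll order IRE1 siRNAs to test whether JNK activation depends on it.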